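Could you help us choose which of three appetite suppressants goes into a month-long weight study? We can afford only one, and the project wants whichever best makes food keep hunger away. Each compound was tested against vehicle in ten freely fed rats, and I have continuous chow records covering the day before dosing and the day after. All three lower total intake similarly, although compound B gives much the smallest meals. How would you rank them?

Your choice depends on comparing pauses at equal gut fullness. Ranking by minutes of pause per gram of meal could favour B spuriously, because baseline waiting and leftover food both get credited to its small meals.

First, rebuild each rat's fullness from a long pause before dosing. At each meal's end, x = max(0, √(previous x) − k × gap/2)² + grams eaten, where gap is the time since eating stopped. Choose the emptying constant k that best predicts held-out vehicle intervals, and apply it to every group.

Next, fit `interval ~ fullness * compound + (1 | rat)` to all complete intervals, separately for day and night. Rank the candidates by their slopes and predicted intervals against vehicle, within a fullness range they all cover. A higher intercept alone suggests more baseline waiting. See whether the ranking survives multiplying k by 0.5 and 1.5.

It is possible that none wins, since a suppressant can end meals early without extending pauses. Before committing, measure the leader's effect on gastric emptying, because slower emptying can mimic stronger sensitivity to fullness.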